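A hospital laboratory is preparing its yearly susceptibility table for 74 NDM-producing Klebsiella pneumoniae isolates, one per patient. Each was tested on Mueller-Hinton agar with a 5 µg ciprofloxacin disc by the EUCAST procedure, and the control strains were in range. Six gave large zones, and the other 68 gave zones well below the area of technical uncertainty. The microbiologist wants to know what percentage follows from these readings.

The disc contains ciprofloxacin, which does not rely on iron transport to enter the cell. A zone ends where the diffusing drug becomes too dilute to stop growth, so a small zone implies a high inhibitory concentration. That inference can fail for cefiderocol in NDM producers, probably in part because its uptake depends on the iron available in the agar. Its resistant zones therefore need confirmation by iron-depleted broth microdilution. Ciprofloxacin has no such dependence, and the controls passed. Report the 68 isolates as resistant, and enter 6/74, or 8%, as susceptible.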